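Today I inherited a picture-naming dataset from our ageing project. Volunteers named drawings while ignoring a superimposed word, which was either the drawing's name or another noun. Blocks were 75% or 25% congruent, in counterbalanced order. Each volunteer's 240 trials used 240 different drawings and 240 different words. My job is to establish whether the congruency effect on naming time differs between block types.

Do I need each word's history? That matters when a few distractors recur, because each retrieves its last response, and helpful matches accumulate on congruent trials in mostly congruent blocks. Even there, evidence across labs is mixed and needs checking in one's own data.

Here, 240 trials used 240 words, so no word has an earlier occurrence to retrieve. I'll proceed normally, removing error and post-error trials and fitting a multilevel model with `congruency * block_type` and `congruency * previous_congruency`. Then I'll report the block interaction with its confidence interval.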